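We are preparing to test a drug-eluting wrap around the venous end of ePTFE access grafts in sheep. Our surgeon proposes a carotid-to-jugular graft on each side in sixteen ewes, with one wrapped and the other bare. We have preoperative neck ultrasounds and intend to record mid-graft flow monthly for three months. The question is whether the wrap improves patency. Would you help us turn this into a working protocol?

The main decision is whether to involve both jugulars. ePTFE provokes stenosis near the venous anastomosis, and you cannot assume that the wrap prevents it. In goats, narrowing on both sides can impair drainage of the head enough to cause brain edema in about four weeks. A monthly mid-graft reading could miss that entirely. The goat evidence is sparse, labs disagree, and sheep may have different collateral drainage, so check the veins closely in your first few ewes.

1. Start from a design with one shunt per ewe and an undisturbed jugular opposite. This is a precaution based on anatomy, without proof of benefit, and stenosis can still develop on the operated side.
2. Randomly assign eight ewes to wrapped grafts and eight to bare grafts, with four left and four right in each group. Run a power calculation, because demonstrating better patency will probably take more.
3. Should bilateral surgery prove necessary, write neurological stopping criteria with your veterinarian and take a small pilot group well past one month. Divide the number of finishers you need by one minus the expected loss fraction. Borrowing a tentative one third from goats, sixteen finishers requires twenty-four ewes. Substitute your own fraction as results arrive.
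4. Examine the grafts and both draining veins by ultrasound each week, comparing them with your baseline images. Two narrowing veins put the brain at risk, so arrange prompt veterinary assessment and extra checks even if the ewe looks well and flow is strong. Seizures, blindness, ataxia, head pressing, dullness or swelling of the head need emergency attention.
5. Obtain histology of the venous anastomosis and downstream vein before labeling a failure thrombotic, as neointimal hyperplasia may be responsible. Include the brain in every unscheduled necropsy.
6. Keep all implanted grafts in the patency analysis. Omitting ewes lost to stenosis would make the grafts look better than they are.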